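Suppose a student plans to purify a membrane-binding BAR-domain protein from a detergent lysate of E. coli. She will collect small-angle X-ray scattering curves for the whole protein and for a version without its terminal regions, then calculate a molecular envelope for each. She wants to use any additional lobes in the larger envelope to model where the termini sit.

**Would a lobe missing from the truncated protein have to be a terminus?**

No. It would depend on the termini, but anything they bind leaves with them. There is a yeast septin complex, also made in E. coli, whose filaments show one-sided dots on mica in high salt. Certain deletions abolish those dots, although co-purified lipid is their likeliest identity. Whether her protein carries lipid needs testing.

**How should she test it?**

She should extract equal amounts of both constructs with chloroform and methanol, then compare them by thin-layer chromatography with a buffer blank and phospholipid and detergent standards. She should also extract a sample spiked with no more lipid than the lobes' size and number imply, because an empty lane means little unless that amount is detectable.

**Which result lets her start modelling?**

Finding lipid or detergent establishes carry-over, and a surplus in the whole protein suggests, without proving, that it forms the lobes. She should fit the termini into them when neither is found and the spike is visible.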